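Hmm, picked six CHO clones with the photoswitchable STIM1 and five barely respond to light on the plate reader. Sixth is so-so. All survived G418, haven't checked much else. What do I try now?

Check expression first, because G418-resistant CHO clones often express little or none of the gene you want. I'd work in this order:

1. Look at the tag by microscopy or flow, or immunostain, alongside parental cells. Drop negative clones but keep faint ones, and sort or reclone the sixth if it's patchy.

2. Test the light, since a reader's brief flashes may barely activate the switch. Give 30 to 60 seconds from a 470 nm LED at a few mW/cm² and read immediately, ideally on a microscope. Transiently transfected cells make a useful positive control.

3. Check the dye. Fluo-4 excitation activates the switch, so your baseline may already be stimulated. Use a red or far-red dye that avoids the tag, and keep plates dark. CHO cells pump dyes out, so include 2.5 mM probenecid.

4. Test calcium entry with 1 µM thapsigargin in calcium-free buffer, then add back 2 mM calcium. If entry is weak even in parental cells, modest Orai1 coexpression may help.

5. Compare response with brightness. If the brightest cells respond least, they may have too much actuator for their Orai, so use dimmer clones or coexpress Orai1.

If the clones are the problem, retransfect, sort low to moderate expressers, and screen 24 to 48 clones by light response, as the brightest can leak in the dark. Freeze good ones early. A sorted lentiviral pool is quicker if you don't need a clone.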